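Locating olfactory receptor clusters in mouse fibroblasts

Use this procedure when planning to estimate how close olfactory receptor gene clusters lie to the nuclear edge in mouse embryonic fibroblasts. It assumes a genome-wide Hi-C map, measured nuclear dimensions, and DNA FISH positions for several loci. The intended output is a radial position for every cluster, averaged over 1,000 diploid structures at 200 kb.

1. Reserve the FISH data. They can judge a model fairly only if they were not fitted.

2. Set a separate minimum probability of about 0.002 for contacts between chromosomes. This is the critical setting. Such contacts look negligible singly, yet reconstructions of this size and resolution from simulated human fibroblast Hi-C need them collectively. Reference radial positions come back at 0.002 and fail to at 0.008, so a 1% noise filter is too severe there.

3. Introduce contacts in batches, most probable first, and converge after each. Complete the whole descent, because a model can satisfy every included restraint with its chromosomes misplaced.

4. Repeat with a minimum of 0.008, changing nothing else. The human simulations supply a starting value, but they do not establish its advantage in mouse cells or in noisy experimental maps.

5. Compare predicted and FISH radial positions for both runs. This tests nuclear placement directly, which plausible folding cannot do. Report the clusters from the run with closer agreement, and record its cutoff.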